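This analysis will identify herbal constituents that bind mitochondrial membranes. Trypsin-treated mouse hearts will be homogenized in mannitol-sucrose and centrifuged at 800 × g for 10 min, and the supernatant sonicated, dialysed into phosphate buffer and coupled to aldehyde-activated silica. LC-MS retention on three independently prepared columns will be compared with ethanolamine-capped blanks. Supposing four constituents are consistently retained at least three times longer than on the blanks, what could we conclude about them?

The interpretation depends on what ends up on the silica. An 800 × g spin removes nuclei, unbroken cells and large debris. Mitochondria stay in the supernatant, but so do cytosolic proteins, sarcoplasmic reticulum, plasma membrane fragments and residual blood proteins. Your protocol never pellets the mitochondria out of that mixture. Sonication breaks them open, and dialysis removes small solutes while keeping the proteins.

Aldehyde silica then couples whatever offers accessible amines. Contamination would be tolerable if it were a trace, but even in mitochondria-rich heart, non-mitochondrial protein is probably half or more of this supernatant. Soluble proteins also reach the pores more easily than vesicles, and albumin and fatty acid-binding protein bind many lipophilic compounds. The ethanolamine blanks account for the support alone, while independent columns reproduce the same mixture.

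You could conclude that the four constituents are retained by something in immobilized heart post-nuclear supernatant, but you could not call them mitochondrial membrane binders. Pellet and wash the mitochondria at about 10,000 × g, disrupt them, and collect the membranes at about 100,000 × g before coupling. Check enrichment with COX IV or VDAC against LDH and SERCA2, then retest the four alongside a column made from the post-mitochondrial supernatant.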